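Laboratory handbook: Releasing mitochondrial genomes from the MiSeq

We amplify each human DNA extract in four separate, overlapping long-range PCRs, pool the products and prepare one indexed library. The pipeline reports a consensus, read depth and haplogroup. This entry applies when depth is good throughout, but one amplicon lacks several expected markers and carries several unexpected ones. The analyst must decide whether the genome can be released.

The discrepancies stop at the edges of a product that had its own tube. Since mtDNA does not recombine, suspect an exchange before pooling, which read depth cannot exclude.

1. Find a second lineage that explains the discrepancies. Search the batch, because the donor was probably handled nearby.
2. Return to the original extract, because stored amplicons and libraries preserve any exchange.
3. Re-amplify the whole discordant amplicon and at least one of the other three, or all four if DNA allows. This step matters most. The discordant amplicon is usually the stray, but it could be the only correct one, and would then repeat perfectly.
4. Sequence and classify each product separately, so that the majority cannot dictate the answer.
5. If the discordant amplicon now matches a reconfirmed majority, replace all of it, since editing single sites can leave foreign sequence. If the majority changes instead, resequence the genome.
6. Accept private variants if both sides reproduce and fit one lineage. Persistent double ancestry calls for contamination and nuclear-copy checks.
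7. Before release, inspect expected markers and raw overlap reads. Check the donor too, since swaps can be reciprocal.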